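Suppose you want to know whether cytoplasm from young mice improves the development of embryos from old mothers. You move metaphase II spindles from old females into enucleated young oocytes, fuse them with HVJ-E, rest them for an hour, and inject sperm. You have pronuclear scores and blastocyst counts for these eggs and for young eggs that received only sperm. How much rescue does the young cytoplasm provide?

An embryologist's eye goes straight to that hour of rest. Aspiration and fusion can activate an egg, even with HVJ-E, so meiosis may resume with no sperm present. You could lose one or two zygotes per ten eggs and call it incomplete rescue.

So, before interpreting blastocysts, divide the zygotes with two pronuclei and a second polar body by the eggs reconstructed. If that trails your injection-only controls, repeat the experiment with the sperm going in first.

Inject the intact young egg, away from its spindle. Put it straight into 2.5 µM cytochalasin B for 5–10 minutes, then remove that spindle. Dip half of the old female's karyoplast in HVJ-E for 40–60 seconds, press it against the egg beneath the zona for 3–5 minutes, and wash well after fusion. Fertilization can then stay near control levels. Now judge rescue against old-into-old transfers made the same way.

Laboratories have had mixed results with this, so try both orders side by side on eggs equally long past hCG.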